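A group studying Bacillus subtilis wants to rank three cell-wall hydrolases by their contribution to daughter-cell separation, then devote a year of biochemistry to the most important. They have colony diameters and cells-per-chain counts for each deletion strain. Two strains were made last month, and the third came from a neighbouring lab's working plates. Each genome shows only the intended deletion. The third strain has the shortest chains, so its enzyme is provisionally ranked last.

Every measurement of a mutant reflects both the missing gene and whatever adjustment the cells have made since losing it. Separation mutants can recover substantially within roughly five passages, with no suppressor visible by sequencing.

For any trait, let D(n) be the defect relative to the parent at passage n, and let A(n) be the amount recovered by then:

D(n) = D(0) − A(n).

The ranking needs D(0), but the group has D(n), with a different n for each strain. A small value could mean either a minor enzyme or a large recovery. A clean genome cannot set A(n) to zero. Nor can A(n) be looked up, since the evidence is qualitative, comes from one species, and leaves the mechanism unsettled. We must therefore make n small and observe what increasing it does.

1. Obtain several independent early isolates of each deletion, rebuilding where none were saved. Freeze them immediately, including tiny or sticky colonies, and count construction steps in n.
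2. Record growth, texture and morphology straight away. Use plates, because the sickest isolates may fail in broth.
3. Passage mutants and parent at least five times, or as often as the working strains if that is more. Freeze intermediates, then compare stocks together with minimal regrowth.
4. Measure the full chain-length distribution, clumps included, by light microscopy with gentle handling. Short chains occur in both states, so recovery shows as loss of the longest ones, which electron micrographs can miss.
5. Evaluate each trait separately, since one can persist while others fade.
6. Sequence early and late cultures for secondary mutations, and complement to tie defects to the gene. Neither establishes the original severity.

Rank the enzymes on the earliest measurements, reporting later ones with passage numbers. Where independent isolates match their descendants, passaged material will serve for that trait. Even the first colony may have adapted, which inducible depletion could probe. Without early data, the third enzyme cannot be placed last.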